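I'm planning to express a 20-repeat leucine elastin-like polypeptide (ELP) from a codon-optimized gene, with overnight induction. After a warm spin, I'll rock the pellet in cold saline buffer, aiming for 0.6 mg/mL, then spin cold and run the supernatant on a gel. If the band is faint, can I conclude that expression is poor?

You would be judging the whole from what survives a cleanup, and such steps undercount any target that leaves with the waste. Bacteria that clump on roots get rinsed away, for example, so washed roots understate their growth. Your cold spin could remove clumped ELP, making a productive culture look feeble.

Short, hydrophobic ELPs can remain aggregated well below their assembly temperature, even when longer versions dissolve easily. Not everyone sees this, so load an equivalent share of the cold pellet beside the supernatant. Minimize time above the transition temperature, aim below 0.4 mg/mL, and bath sonicate on ice for about 30 minutes before the cold spin. If a strong ELP band remains in the pellet, add cold buffer and sonicate again.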